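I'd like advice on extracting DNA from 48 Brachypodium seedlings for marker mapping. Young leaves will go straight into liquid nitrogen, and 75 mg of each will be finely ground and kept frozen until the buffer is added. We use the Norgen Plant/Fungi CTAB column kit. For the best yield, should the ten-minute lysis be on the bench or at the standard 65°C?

Degradation before lysis is the usual fear, but keeping the tissue frozen takes care of that.

What made me pause is that you would be intensifying release ahead of a separate capture step. That backfires when the harm to capture outweighs the extra material freed. With this kit, young squash and tomato leaves give less DNA after heating, perhaps because dissolved polysaccharides interfere at the column.

Which way the balance falls depends on the species, however, and in your grass it favours heat. Unheated Brachypodium gives only about three quarters of the heated yield, so bench lysis would give up DNA.

Use the standard method. Add 500 µL Lysis Buffer L and 1 µL RNase A, vortex, and incubate at 65°C for ten minutes. Then add 100 µL Binding Buffer I, chill on ice for five minutes, and complete the kit procedure.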